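Fixation can alter fragile structures while their surroundings look perfect. The terminals of fly clock neurons retain their general outline in fixative, yet lose their thinnest outgrowths, probably because so slight a membrane structure is poorly supported.

Similarly, conventionally fixed sea urchin embryos stain for the protein Ephrin in the right tissue, although the filaments that carried most of it are gone. Each time, the surviving part lends false credibility to the whole.

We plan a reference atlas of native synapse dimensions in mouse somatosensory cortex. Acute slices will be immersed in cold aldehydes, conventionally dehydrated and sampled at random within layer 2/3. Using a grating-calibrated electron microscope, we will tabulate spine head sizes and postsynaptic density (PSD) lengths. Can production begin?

This plan also trusts one treatment to preserve unlike parts equally, when softer ones often change more. Sound PSDs could reassure us, as the outline and staining do, while the atlas lists undersized heads. Here the risk is shrinkage rather than disappearance, so correction is possible.

Heads can shrink substantially under this protocol while PSDs do not. Since other labs' findings are inconsistent, check before production:

1. High-pressure freeze and freeze-substitute some tissue from each animal.
2. Compare heads and PSDs separately, using roughly 300 profiles per preparation.
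3. Apply your own factors, or provisionally ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs.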